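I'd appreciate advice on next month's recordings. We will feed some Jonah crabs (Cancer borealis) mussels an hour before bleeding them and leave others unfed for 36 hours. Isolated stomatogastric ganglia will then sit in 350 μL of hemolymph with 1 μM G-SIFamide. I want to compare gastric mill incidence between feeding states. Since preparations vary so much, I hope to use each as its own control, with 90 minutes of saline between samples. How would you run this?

Use two randomized groups of ganglia, one per feeding state, with a single strong peptide exposure apiece. A ganglion cannot serve as its own control here, because your first sample will mostly eliminate its gastric mill response to the second. Expect around a tenfold drop if the second is unfed hemolymph. The pyloric rhythm will still speed up, so it cannot tell you the wash has worked.

Let each isolated ganglion settle for at least half an hour. Give static saline followed by 1 μM peptide in saline, 15 minutes each. That provides an internal control without detectable suppression. Put your 90-minute superfusion next. Finish with 15 minutes of the allotted hemolymph, fresh and chilled, and 15 minutes of it with newly added 1 μM peptide. Keep handling identical, since still wells warm up.

Count a response when inferior cardiac bursts reach one second, pyloric cycling is interrupted, and lateral gastric, anterior median and dorsal gastric activity is coordinated with them. Deal with the variability by preparing more ganglia, and compare incidence between groups.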